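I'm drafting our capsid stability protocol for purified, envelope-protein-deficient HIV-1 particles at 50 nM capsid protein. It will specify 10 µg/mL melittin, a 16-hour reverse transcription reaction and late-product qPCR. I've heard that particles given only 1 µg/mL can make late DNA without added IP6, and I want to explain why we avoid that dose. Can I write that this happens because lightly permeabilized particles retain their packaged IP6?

No, that wording promotes a hypothesis to a cause. Retained IP6 is plausible, but so is protection of the core by membrane left around it.

You can state the behavior directly. I suggest: "Below about 2.5 µg/mL melittin, late DNA can form without added IP6, so choosing a dose by yield can understate the IP6 requirement. At 10 µg/mL, with these particles at 50 nM capsid protein, reverse transcription is efficient and is impaired by omitting IP6."

Then give your users a way to verify their conditions. Have them run 1, 2.5 and 10 µg/mL melittin, each with 40 µM IP6 and without, plus a melittin-free control and a dNTP-free control for plasmid carryover. A dose passes if late DNA is plentiful with IP6 and clearly reduced in its absence. A passing lower dose is acceptable too.

Keep 10 µg/mL as your default, require the paired reactions, and justify both by the behavior, mentioning retained IP6 only as one of the two suggested explanations.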